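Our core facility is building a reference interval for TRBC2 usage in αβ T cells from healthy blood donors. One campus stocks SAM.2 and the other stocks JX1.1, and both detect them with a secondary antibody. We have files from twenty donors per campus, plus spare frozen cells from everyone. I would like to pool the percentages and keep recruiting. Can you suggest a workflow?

Hold off on pooling. With indirect detection, SAM.2 can read from a few points to more than twenty points below JX1.1, which would lower and widen your interval. The gap depends on the donor, so a conversion factor will fail, and TRBC2 / (TRBC1 + TRBC2) also stays biased. Not every laboratory sees the same behavior, so measure it on your own material.

First, split cells from several donors between the clones. Include directly labeled anti-TRBC1 (JOVI.1), CD3, TCRγδ and a viability marker. Make sure the secondary recognizes only the TRBC2 antibody and JOVI.1 loses no signal.

Next, inspect living, single CD3+TCRγδ− lymphocytes. A reagent passes if it resolves two populations, leaves no more than roughly 3% double negative, and comes within a few points of the TRBC1-negative share.

Finally, adopt one passing dual stain at both campuses and rerun the spare vials, dividing TRBC2+ counts by all αβ cells. Should neither pass, the TRBC1-negative share provides an inferred value for healthy donors with two clean peaks. Patients tested against your interval will still need validated dual staining.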